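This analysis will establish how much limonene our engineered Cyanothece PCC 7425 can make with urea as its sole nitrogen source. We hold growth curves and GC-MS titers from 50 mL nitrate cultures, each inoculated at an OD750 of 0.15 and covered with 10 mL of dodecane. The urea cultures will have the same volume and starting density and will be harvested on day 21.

Customarily, dodecane goes on at inoculation, but although nearly harmless on nitrate, it inhibits dilute urea cultures of this strain, costing more limonene than early trapping saves. We will therefore overlay urea production flasks at 72 hours. Because evidence for that timing is limited, we will also compare immediate, delayed and no overlay in triplicate on both media at equal nitrogen. Each overlaid culture's growth will be divided by that of its solvent-free control to isolate inhibition. Total limonene recovered per liter of culture will decide the final schedule.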